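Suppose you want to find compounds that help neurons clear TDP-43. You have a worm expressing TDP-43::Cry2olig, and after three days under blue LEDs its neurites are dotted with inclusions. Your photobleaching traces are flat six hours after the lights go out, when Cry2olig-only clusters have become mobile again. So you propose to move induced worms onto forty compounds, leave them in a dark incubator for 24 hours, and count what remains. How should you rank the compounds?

Before ranking anything, ask what the untreated worms will look like tomorrow. They may have almost nothing left to clear. These inclusions can be immobile at six hours and then dissolve unaided at roughly twelve, leaving fluorescence that is eventually mostly nuclear. Against starting counts, every compound would look wonderful. Against vehicle, even a good one would look useless.

Why did the flat traces mislead us? They cover about a minute. A structure losing half its material every six hours sheds just 0.2% in that time. Outlasting the control clusters doesn't make it permanent, either.

So your first experiment measures lifetime. Prepare separate vehicle-treated cohorts for lights-off and for 1, 6, 12, 16 and 24 hours afterward. Look at each only once, because the microscope's blue light can reactivate Cry2olig. Include age-matched worms that were never illuminated, and run the Cry2olig-only strain in parallel.

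Next, count inclusions along 20 micrometers of neurite from the cell body. Call the illuminated mean N and the unilluminated mean D. The fraction remaining is R(t) = [N(t) − D(t)] / [N(0) − D(0)]. Where it falls, check for intact neurons with nuclear signal, because a dying cell can lose its spots too.

Now design the screen. Add compounds at lights-off and score at a late time when vehicle R is still close to one. Without a curve, stay within six hours. Confirm inclusions in vehicle siblings on every run, then rank compounds by how far they lower R below vehicle. Remember that a hit need not restore movement, and that counts cannot distinguish disassembly from degradation.

Please don't simply memorize twelve hours. It is a qualitative figure from one low-expression model, and other laboratories' findings are mixed. Higher expression or a disease mutation might lengthen it, so check the very strain you will screen.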